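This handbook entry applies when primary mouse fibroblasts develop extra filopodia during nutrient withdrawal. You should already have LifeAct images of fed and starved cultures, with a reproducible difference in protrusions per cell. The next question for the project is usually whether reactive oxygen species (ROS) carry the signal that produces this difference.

The customary test is to add a general antioxidant, but some generate the oxidant that signals. Propyl gallate at 20 µM boosts filopodia in starved U2OS cells, probably by converting superoxide to extracellular H₂O₂. Evidence comes from that line alone, so check fibroblasts as follows.

1. Titrate H₂O₂ in fed cultures, starting around 0.2 mM for two hours. Induction at a nontoxic dose shows that peroxide is sufficient.
2. Confirm that catalase, initially 60 µg/mL, blocks this effect. Otherwise, a negative result will be uninterpretable.
3. Starve cultures with and without that catalase dose. This is the decisive comparison, because catalase removes extracellular H₂O₂.
4. Compute (starved − starved with catalase) / (starved − fed) from each experiment's mean counts. This gives the inhibited share of the induced response.
5. If using propyl gallate, include fed, starved and starved-plus-catalase groups with matched ethanol. An enhancement that catalase cancels further implicates peroxide.
6. Interpret steps 1 and 3 together. Induction and suppression support H₂O₂ mediation, whereas ineffective catalase leaves intracellular ROS untested.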